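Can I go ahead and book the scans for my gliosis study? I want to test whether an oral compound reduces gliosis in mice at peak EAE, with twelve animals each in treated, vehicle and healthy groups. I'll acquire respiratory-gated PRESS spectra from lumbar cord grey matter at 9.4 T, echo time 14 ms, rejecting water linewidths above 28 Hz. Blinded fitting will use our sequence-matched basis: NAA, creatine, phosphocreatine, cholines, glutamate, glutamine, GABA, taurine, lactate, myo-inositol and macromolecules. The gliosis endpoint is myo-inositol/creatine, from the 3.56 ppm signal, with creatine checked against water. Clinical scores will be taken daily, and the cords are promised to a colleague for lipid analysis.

Respiratory gating and the linewidth limit address the main difficulties of acquiring cord spectra, and the short echo time preserves the coupled myo-inositol signal. Creatine could change in inflamed tissue, but you are checking it against water, although edema can move that reference too. Macromolecules are modelled, and blinding protects the fitting from expectation.

The basis is matched to your sequence, but its contents are those of a typical brain basis, and lumbar grey matter differs from brain in a relevant way. Glycine is a major inhibitory transmitter there and is several times more concentrated than in forebrain. Its singlet lies at about 3.55 ppm, only around 4 Hz from your 3.56 ppm signal at 9.4 T. Linewidths of up to 28 Hz will merge them, and because glycine is missing from the basis, the fit will probably assign much of it to myo-inositol, perhaps with respectable residuals.

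That contribution cannot be assumed equal across groups. EAE can injure or alter spinal interneurons, so falling glycine could hide a rise in myo-inositol, while a compound that preserves those neurons could appear to worsen gliosis. Healthy controls would not separate these effects, and clinical scores do not measure gliosis. With the cords going to lipid analysis, you would have no histology to settle the matter afterwards. Adding glycine to the basis is necessary, and myo-inositol's other resonances, near 3.27, 3.61 and 4.05 ppm, help distinguish the two, but they may not be enough at your linewidths.

Hold the main booking briefly. Add glycine, fit the whole myo-inositol pattern, and test that fit on simulated spectra with realistic cord noise and linewidths up to your cutoff, varying the two metabolites independently. If changes in glycine shift the myo-inositol estimate by much less than the treatment effect you hope to detect, book the scans with the revised basis. If they do not, arrange first to keep a lumbar segment from each mouse, and make GFAP staining the gliosis endpoint.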